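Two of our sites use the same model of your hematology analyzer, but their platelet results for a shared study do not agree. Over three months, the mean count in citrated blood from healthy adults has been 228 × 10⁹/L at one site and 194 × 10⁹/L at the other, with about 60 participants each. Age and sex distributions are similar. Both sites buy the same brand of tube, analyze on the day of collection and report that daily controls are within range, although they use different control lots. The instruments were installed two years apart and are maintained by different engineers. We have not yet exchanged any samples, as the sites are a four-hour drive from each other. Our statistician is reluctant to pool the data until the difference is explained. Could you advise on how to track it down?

My best bet is sample handling, particularly how long tubes wait and whether they sit on a mixer. A 15% gap is unlikely to be chance, so hold off pooling and check these in order:

1. Compare collection and analysis times, and how tubes are kept in between. Citrate counts can fall by this much within hours as platelets clump, which stabilized controls cannot reveal. Even gentle rotation can roughly double the loss over three hours. Look for a longer wait or a mixer at the lower site. Standardize on keeping tubes upright and still at room temperature and counting within 30 minutes, inverting only at collection and just before analysis.
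2. Ask whether both sites multiply by 1.1 for citrate dilution. Omitting this would explain over half the gap, taking 194 to 213.
3. Confirm that both use the same counting channel, then compare calibration records and control peer means. Control ranges can hide a 10% bias.

The quickest experiment needs no driving. At each site, draw EDTA and citrate from ten volunteers and count immediately, at 15 minutes and at one, two and four hours, checking films for clumps. If either site uses a mixer, compare mixed and still citrate tubes. Falling citrate counts with steady EDTA counts implicate handling.

To test the instruments, exchange 20 split EDTA samples and run them at the same agreed time. Ask us to check calibration if the bias exceeds about 5%. If handling and instruments both agree, examine recruitment, including ancestry.

Dilution and calibration errors can be corrected retrospectively, but clumping losses cannot be reliably recovered. In that case, include site in the analysis and switch to EDTA if possible.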